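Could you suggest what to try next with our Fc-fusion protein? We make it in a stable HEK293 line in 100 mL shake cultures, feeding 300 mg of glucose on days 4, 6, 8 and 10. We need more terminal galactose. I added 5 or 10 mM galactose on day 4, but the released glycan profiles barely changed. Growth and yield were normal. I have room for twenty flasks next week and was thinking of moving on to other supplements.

Use those flasks to retest galactose as a share of the sugar feed. A bolus on top of full glucose can miss an effect that appears with substantial replacement.

1. Run duplicates at 0, 10, 21, 42 and 83% replacement by mass. For fraction f, give f × 300 mg galactose and (1 − f) × 300 mg glucose on all four feed days. At 42%, that means 126 mg and 174 mg.
2. Use eight more flasks for the same four galactose doses and schedule with all 300 mg of glucose. Competition with glucose is unproven, since dose and timing could also explain the benefit. These flasks show whether cutting glucose matters.
3. Track residual glucose, viability and osmolality. If glucose is exhausted, reduce f, because topping up changes the ratio.
4. Take the smallest fraction giving enough galactosylation at acceptable yield into a pH-controlled bioreactor.

This approach comes from CHO cultures, and even there results differ between labs, so treat the run as a check of whether it applies to your HEK293 line.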